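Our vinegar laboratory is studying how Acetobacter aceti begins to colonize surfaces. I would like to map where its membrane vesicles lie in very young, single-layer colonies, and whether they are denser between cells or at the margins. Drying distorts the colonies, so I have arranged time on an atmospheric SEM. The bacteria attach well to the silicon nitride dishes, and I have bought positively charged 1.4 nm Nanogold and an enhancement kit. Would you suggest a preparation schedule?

Follow your gold labeling with a modified NCMIR counterstain of osmium, thiocarbohydrazide, more osmium, uranium and lead. The reagents you have bought will show cells and filaments, but spaces full of vesicles may look empty. Surface labeling seems to leave too little metal on these small particles, whereas the counterstain accumulates it in their membranes.

On the first morning, set up in a fume hood at room temperature. Colonies need 30 minutes in fixative (3.5% glutaraldehyde and 1% paraformaldehyde in 0.1 M phosphate, pH 7.4) and a rinse. They then receive 6 µM Nanogold for 20 minutes and enhancer for 10. After each of those two treatments, and after every stain below, change the distilled water three times at three-minute intervals.

In the afternoon, wash the dishes in 0.15 M cacodylate, pH 7.4, supplemented with 2 mM calcium chloride. Use this buffer to prepare 2% osmium tetroxide with 1.5% potassium ferricyanide, and allow it 20 minutes on the colonies. Allow another 20 for filtered 1% thiocarbohydrazide, then 30 for 2% osmium tetroxide in water. Before going home, cover the colonies with 2% aqueous uranyl acetate and move them to 4 °C.

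The next day, stain for 2 minutes with 0.4% lead citrate. Replace the last wash with glucose at around 10 mg/mL to limit radical damage, and collect your maps at 30 kV and magnifications up to about 20,000×.

Experience with this preparation is qualitative and limited to a different bacterium, so bring two dishes of purified Acetobacter vesicles, one with gold only and one fully stained. Bring stained sterile medium as well, since precipitates can mimic vesicles, and look for budding separately by negative-stain TEM.

For interiors and margins, give vesicles per 100 µm² as well as per cell. Describe these as retained vesicles, because you can see only about 2–3 µm beyond the film. Any that drifted away must be measured in the culture liquid.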